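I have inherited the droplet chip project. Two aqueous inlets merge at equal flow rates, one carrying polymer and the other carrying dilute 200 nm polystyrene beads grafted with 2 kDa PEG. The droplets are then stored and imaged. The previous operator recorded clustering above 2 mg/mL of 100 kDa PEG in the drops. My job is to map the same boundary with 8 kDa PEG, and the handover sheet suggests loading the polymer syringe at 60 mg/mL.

That syringe would limit my drops to 30 mg/mL. It looks generous against overlap scaling, which predicts about 14 mg/mL, but that scaling badly undershoots for short chains with these coated beads. I should allow 40–50 times the old mass concentration, so I need to straddle 80–100 mg/mL inside the drops.

Even a 200 mg/mL feed would barely get there. I will make 300 mg/mL and prepare feeds of 0, 80, 120, 160, 200, 250 and 300 mg/mL, which the junction will halve. That keeps the bead concentration constant. The stronger feeds will be viscous, so I must verify that the flows remain equal.

I will hold the stage near 20 °C and focus on the bottom of each drop, because I expect fast separation and sediment without distinctive branched shapes.

This factor is only a rough guide from sparse evidence. I will tighten the steps where settling begins, go higher if it never does, and check in a tube that dilution below onset reverses the flocculation.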